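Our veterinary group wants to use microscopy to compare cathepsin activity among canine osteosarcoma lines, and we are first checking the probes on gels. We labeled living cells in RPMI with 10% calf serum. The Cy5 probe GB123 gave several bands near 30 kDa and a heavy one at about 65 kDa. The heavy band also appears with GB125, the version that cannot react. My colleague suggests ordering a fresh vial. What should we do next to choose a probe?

Hold the order, because a new vial will probably look the same. The heavy band fits serum albumin, roughly 66 kDa, which picks up these non-quenched Cy5 probes whether or not they carry a warhead. SDS-PAGE does not erase the signal, so its presence in both lanes is expected.

Repeat the gel with GB123, GB125 and the quenched probe GB119, plus a vehicle blank. For each probe, compare a one-hour pretreatment with 50 µM JPM-OEt against 0.1% DMSO, then label at 1 µM for four hours. Scan the full gel. True cathepsin bands must both diminish with inhibitor and be missing from the GB125 lane. Quantify them one by one, since summing the lane would count albumin as enzyme activity.

GB119 should show only slight albumin signal, making it worth considering for microscopy, where proteins are not separated by size. However, it reports mainly cathepsin L and may miss B.

Evidence for this behavior is sparse. To check the source yourselves, incubate GB125 in cell-free complete medium and run that alongside.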